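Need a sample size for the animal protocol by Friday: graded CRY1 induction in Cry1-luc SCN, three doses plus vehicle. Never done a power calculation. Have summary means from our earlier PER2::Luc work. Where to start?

Start with the smallest period change you need to detect and the SD between animals. Assuming period is your endpoint, a reasonable provisional request is 39 animals, or nine per group with three extra at the top dose, derived as follows.

1. Recover the SD, since means alone aren't enough. Use the original traces, or multiply the SEM by the square root of n. Ideally, use the change from baseline in treated slices, because induction adds variability.

2. Treat the PER2::Luc means as probable underestimates. Cry1-luc slices may lengthen up to about twice as much at higher doses and respond to a low dose that looked inactive, so keep that dose. The cause is uncertain, but PER2::Luc modifies PER2, a CRY1 binding partner, whereas Cry1-luc leaves it native. Use Cry1-luc data if available, or inflate your SD by about half.

3. Choose the smallest difference that matters biologically. I've assumed 1 h, with an SD of 0.5 h. If you need to detect the lowest dose's effect, use a more cautious 0.6 h.

4. In the free program G*Power, select an a priori, two-tailed t test for two independent means. Enter power 0.8, alpha 0.0167 for three comparisons against vehicle, and effect size 2, which is the difference divided by the SD. This gives about seven per group. An effect size of 1.5 needs about 11, 1.2 (the 0.6 h case) about 16, and 1 about 23.

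5. Allow for failed slices and transduction. With 20% losses, seven becomes nine. Add about a quarter more at the top dose, making 12, because CRY1 can damp Cry1-luc rhythms until no period can be fitted. Count each animal once, however many slices it yields, and list breeders and pups of the wrong genotype as your committee requires.

With your own figures substituted, the protocol could read: "Seven animals per group provide at least 80% power to detect a 1 h difference from vehicle, assuming an SD of 0.5 h and a two-sided alpha of 0.05 corrected for three comparisons. Allowing for 20% loss, plus three animals for unmeasurable rhythms at the top dose, we request 39 animals."

I'd also request six pilot animals per line, run with one virus batch, to check the dose range and variability, which could save you an amendment later.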